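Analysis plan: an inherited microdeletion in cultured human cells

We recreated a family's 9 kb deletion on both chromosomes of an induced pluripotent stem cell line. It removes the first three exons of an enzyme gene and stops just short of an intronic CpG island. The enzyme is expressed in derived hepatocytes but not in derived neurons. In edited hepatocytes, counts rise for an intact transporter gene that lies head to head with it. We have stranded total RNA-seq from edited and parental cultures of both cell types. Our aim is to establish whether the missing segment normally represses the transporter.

The CpG island just outside the breakpoint may mark a surviving, unannotated promoter. If it sends an antisense RNA toward the transporter, and that RNA normally ends within the missing 9 kb, edited cells could extend it through the transporter on the transporter's own strand. Gene counts would then rise without any activation of the transporter's promoter. We will examine this before testing for a silencer.

1. Our primary analysis will be a plot of uniquely mapped hepatocyte coverage, separated by strand and genotype, through both flanking genes. The scale will reveal faint intergenic signal.

2. In parental cells, we will locate actual starts and ends on each strand, including any at the island or upstream of the annotated enzyme gene. Transcripts whose promoter is spared but whose end is removed will be flagged.

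3. In edited cells, we will follow each flagged transcript beyond the deletion and record whether it reaches background before the next gene.

4. We will count reads by strand in two windows shared by both alleles: promoter to first breakpoint, and second breakpoint to transporter. Genotypes will be tested on these counts. To judge whether the extension could supply the transporter's gain, we will compare abundance as reads / window kilobases / millions of mapped reads.

5. We will assemble edited-cell reads de novo, seek transcripts joining the deletion junction to the transporter, and confirm them by strand-specific RT-PCR. Such RNA may not produce transporter protein.

6. We will repeat the comparison in neurons, checking that the surviving promoter is silent there. A change without its activity would suggest DNA effects, differentiation stage, or clonal background.

If an extension is found, we will report an effect of this allele and leave normal repression unresolved. Restoring a terminator would test causation. If adequate coverage shows none, RNA, transcription, and DNA element effects will still need separating. Evidence on the frequency and size of this problem is thin, so we assume neither outcome.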